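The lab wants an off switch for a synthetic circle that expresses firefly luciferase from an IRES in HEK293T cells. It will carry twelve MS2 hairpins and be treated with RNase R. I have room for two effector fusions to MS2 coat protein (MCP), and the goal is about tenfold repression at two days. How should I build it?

My instinct is to shortlist proteins by what they normally attack. However, tethering supplies the contact with the RNA, and the protein may then repress regardless of its usual substrate, probably by summoning other factors. If I crossed off everything that works on caps or tails, I could spend both slots on weaker candidates.

Measured activity points to CNOT7 and DCP1A. Each can reduce synthetic-circle output by over 90%, whereas the natural-looking choice, YTHDF2, gives about 40% on plasmid-derived circles. I won't substitute DCP2 on the grounds that it is the real decapping enzyme, since it doesn't repress plasmid reporters. Nor is catalysis essential for CNOT7, whose inactive mutant still represses.

I'll make both fusions as capped, tailed mRNAs. Each well of a 96-well plate, seeded with 20,000 cells the day before, gets 75 ng of effector, 12.5 ng of target and 12.5 ng of hairpin-free Renilla circle. The evidence comes from one luciferase system, so I'll confirm at 48 hours that our firefly/Renilla ratio falls to about a tenth of the Flag-MCP value.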